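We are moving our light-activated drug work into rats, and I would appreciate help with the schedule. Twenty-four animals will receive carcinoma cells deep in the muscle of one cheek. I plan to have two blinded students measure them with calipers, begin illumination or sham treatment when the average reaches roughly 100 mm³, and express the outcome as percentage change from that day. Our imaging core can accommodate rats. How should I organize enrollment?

Enrolling at a caliper threshold is standard, but here your students would be measuring muscle together with tumor. In mouse cheeks, a reading around 100 mm³ can arise with virtually no tumor present, and a second blinded observer cannot remove that bias. You could treat failed implants and calculate percentages from normal tissue.

The size of this error in rats is uncertain, so begin by measuring tumor-free animals blind with calipers and CT. Then scan every implanted rat before assignment. Have software orient the head by its bones, match it to its reflection and subtract the unaffected cheek. Sum the filtered excess, adjusting for voxel distortion. Review the overlays, since growth across the midline defeats the comparison, and repeat several scans after repositioning.

Admit rats whose imaged volumes clearly exceed both the tumor-free background and rescan variation. Pair them by volume, randomize within pairs and derive percentage change from scans alone.

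Should the core be unavailable, allocate everyone on a predetermined day and compare final absolute sizes instead of percentages.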